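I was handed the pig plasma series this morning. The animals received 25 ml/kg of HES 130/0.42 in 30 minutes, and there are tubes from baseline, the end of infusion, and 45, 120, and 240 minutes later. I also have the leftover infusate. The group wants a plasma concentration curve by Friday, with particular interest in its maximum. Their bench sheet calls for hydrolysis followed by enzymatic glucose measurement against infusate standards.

Can I trust those standards for the maximum? Only if the starch still has its original substitution, since the enzymes miss hydroxyethylated glucose. But the pigs were cleaving and clearing it throughout dosing. Most of the rise in substitution will already be there in my first post-infusion tube.

So I need o-toluidine for total glucose, and I'll build the entire curve from it. I expect it to sit some 15–30% above the enzymatic curve from the maximum through 240 minutes. That range is too thinly supported to use as a correction.

I'll digest samples and standards in hot alkali, precipitate with ethanol, hydrolyze with acid, neutralize, and run both assays. Substitution is then 1 − U/T, where U is unsubstituted and T is total glucose. The infusate should come out near 0.42. I'll test its difference from the first post-infusion tube separately from any later creep.

For agreement, I'll spike ice-cold baseline plasma and start immediately. I mustn't anchor the assays to each other at the maximum, or I'll hide most of the bias.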